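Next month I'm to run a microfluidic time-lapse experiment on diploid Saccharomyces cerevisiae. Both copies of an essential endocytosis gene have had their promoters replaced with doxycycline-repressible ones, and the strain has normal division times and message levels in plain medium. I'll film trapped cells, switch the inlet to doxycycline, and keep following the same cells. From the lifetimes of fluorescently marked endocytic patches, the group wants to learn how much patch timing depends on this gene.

The natural first move is to make each cell its own control and subtract its patch lifetime before the switch from its lifetime afterward. That handles cell-to-cell variation, but it also subtracts away any defect present in the first frame. If patches are already slow, I'll get a tidy result that understates the gene's role.

Could they be? In Candida albicans, a lone Tet-off allele of ARF2 leaves untreated cells abnormal in size and shape even though growth and transcript look fine. It isn't established that this extends to other genes, or to diploids with both promoters replaced. The cause is unsettled too, so keeping two alleles doesn't let me skip checking.

First, I need the parent with its native promoters and the same patch marker. I also need an add-back, which I'll make by integrating the gene with its own promoter and terminator into the conditional strain.

Second, since the gene is essential, I'll look for a dose that reduces the message while leaving growth largely intact, and confirm both in this strain.

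Third, and most important, I'll film all three strains through the same switch. That gives me patch lifetimes for each, with and without drug.

Fourth, I'll test untreated cells under stress. Heat, Congo red and calcofluor white uncover growth defects in the Candida strain. Whatever my plates show, only the movies can tell me about patch timing.

Finally, I'll analyse the pre-switch frames before anything else. If the conditional strain closely matches the parent, the paired subtraction stands. If it differs and the add-back stays abnormal, I'll go over the strain and constructs before drawing conclusions. If the add-back restores normal timing, I'll count the initial delay as part of the gene's role and plot both the before and after lifetimes against the parent.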